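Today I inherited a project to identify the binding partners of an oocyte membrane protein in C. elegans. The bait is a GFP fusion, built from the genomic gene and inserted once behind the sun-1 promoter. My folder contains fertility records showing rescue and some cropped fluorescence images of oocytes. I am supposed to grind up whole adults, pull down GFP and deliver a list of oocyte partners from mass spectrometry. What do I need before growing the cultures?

A transgene's expression reflects all the DNA it contains, including any enhancers in its introns. Even an oocyte protein under a single-copy germline promoter can therefore turn up in the intestine. Intronic GATA-factor sites are a suspected cause, though an untested one, and I do not know how common or strong the effect is. If my bait is in the gut, it could collect gut partners that I would mislabel as oocyte partners. Neither rescue nor cropped pictures exclude that.

I will start by listing the native pieces in the construct. Next I will scan the introns in both directions for sites of tissue-defining factors, with GATA factors first. My chance baseline is 2Lp, twice the total intron length times the per-position match probability at that base composition. A few hits would prove little, but would make my working prediction oocytes plus intestine.

The measurement that matters most is uncropped imaging, with an exposure long enough for faint tissues. Even dim bait could count in an organ as large as the gut. Since its granules glow anyway, I need untagged adults of matching age at identical settings. I will subtract their average intestinal intensity and weigh what is left against their scatter. An excess confined to the GFP channel and repeated in independent insertions is probably bait.

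If I see that, I will stain for transgene RNA to learn whether the gut makes the protein or imports it. Then I will compare synthetic introns or mutated sites at the same locus. Continued signal would send me to the promoter, untranslated regions and insertion site.

Because this pulldown needs bait in one tissue, I would favor rebuilding from cDNA with synthetic introns, then rechecking both pattern and rescue before scaling up. I also will not report the native protein as intestinal without examining the endogenous product.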